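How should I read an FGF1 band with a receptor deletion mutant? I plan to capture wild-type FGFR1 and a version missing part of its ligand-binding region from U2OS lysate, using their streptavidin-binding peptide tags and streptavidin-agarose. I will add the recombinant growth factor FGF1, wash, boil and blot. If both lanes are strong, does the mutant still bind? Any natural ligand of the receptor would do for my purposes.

Those lanes alone cannot tell you. Recombinant FGF1 binds strongly to streptavidin-agarose itself, and boiling releases it, so a non-binder can look positive.

Test FGF1 and its relative FGF2 separately on empty resin at your dose and washes, beside wild-type pull-downs. If only FGF1 sticks, switch to FGF2, which works in this system, and report FGF2 binding. Keep its empty-resin control, subtract that signal and divide by captured receptor. If both stick, other blocking or washes might help, so try them and retest. Use a ligand whose background is far below its wild-type signal.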